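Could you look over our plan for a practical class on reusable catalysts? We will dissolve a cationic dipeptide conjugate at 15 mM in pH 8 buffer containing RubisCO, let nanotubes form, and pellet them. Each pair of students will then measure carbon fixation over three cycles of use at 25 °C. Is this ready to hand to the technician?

Your enzyme is in the vessel while its support is still being built. A protein in that position meets the loose building blocks as well as the finished material, and tolerating one is no guarantee of tolerating the other.

Here the difference is known to matter. Cationic dipeptide conjugates inhibit RubisCO as monomers, yet barely affect it as isolated nanotubes. Expect roughly a tenth of the attainable activity per milligram of scaffold, which could leave your students little to measure.

RubisCO binds to finished tubes, so have the technician build them first and remove the monomer before adding it. Sonicate the 15 mM peptide briefly in buffer alone and leave it for three days at room temperature. Spin at about 400,000 g for an hour at 4 °C, discard the supernatant, and resuspend in fresh buffer. Then add enzyme for 16–20 hours at 4 °C, and pellet and resuspend for the class.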